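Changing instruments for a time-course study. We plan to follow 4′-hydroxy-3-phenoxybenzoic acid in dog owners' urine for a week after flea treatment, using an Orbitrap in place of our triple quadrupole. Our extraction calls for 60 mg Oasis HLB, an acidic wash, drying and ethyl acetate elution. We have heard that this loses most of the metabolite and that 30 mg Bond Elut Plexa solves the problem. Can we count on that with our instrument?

Yes, for extraction recovery. Under this protocol, HLB loses about nine-tenths of this metabolite from urine, while Plexa recovers it fully. The loss happens at the cartridge, so your choice of detector does not alter it.

Wash the loaded Plexa cartridge with 1 mL of 1% formic acid in 5% methanol, dry it, and elute with 1 mL of ethyl acetate.

The benefit does not extend to every compound. If you also follow imidacloprid flea products, Plexa will lose most of the 5-hydroxy-imidacloprid, which HLB recovers fully. Run your whole target list in pooled urine on both cartridges, doubling the wash and eluent for HLB. For each, include reagent and urine blanks, three aliquots spiked before extraction, and three spiked after elution but before evaporation. Percent recovery is 100 times the pre-extraction area divided by the post-extraction area.

Ion suppression can still remove much of the signal, so compare the post-extraction spikes with a solvent standard on the Orbitrap before setting spike levels. For the metabolite you named, move to Plexa.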